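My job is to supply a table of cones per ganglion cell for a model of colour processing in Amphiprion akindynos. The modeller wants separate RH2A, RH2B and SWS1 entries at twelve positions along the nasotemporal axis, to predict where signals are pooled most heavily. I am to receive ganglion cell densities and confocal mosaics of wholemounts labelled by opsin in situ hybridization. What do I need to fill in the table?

A quick division of labelled cells by ganglion cells would probably understate pooling, and a poorly labelled patch could masquerade as a zone of fine sampling. Hybridization counts in this species mostly run below morphological counts and are less repeatable from fish to fish. I can't just scale them up, since the shortfall has no reliable number attached to it.

So I need additional retinas, fixed but never hybridized, from fish of the same size as those supplying the ganglion cell data. At each of the twelve positions I'll count single cones and double cone pairs per square millimetre.

The mosaics still tell me which opsin belongs to which shape. All single cones carry SWS1, so that entry is single cone density divided by ganglion cell density. Almost every pair has one RH2A and one RH2B member, so each of those entries is pair density divided by ganglion cell density.

I'll request the unhybridized tissue today and hold the table until it is counted.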